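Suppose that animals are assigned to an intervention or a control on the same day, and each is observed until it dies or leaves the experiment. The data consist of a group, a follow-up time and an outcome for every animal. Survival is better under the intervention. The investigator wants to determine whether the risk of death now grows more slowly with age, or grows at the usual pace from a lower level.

Let each arm have Gompertz hazard h(t) = a·exp(bt), with t measured from assignment. Subtracting log hazards gives

log HR(t) = Δlog(a) + Δb·t.

Deaths cluster around some time T, so the data determine the log hazard ratio best there. Call that value L. Then

Δlog(a) ≈ L − Δb·T.

Every pair on this line gives roughly the same benefit. Choosing among them depends heavily on the sparse early and late deaths. Extra early treated deaths push the baseline up and the slope down, imitating slower aging.

Now let each cohort's conditions shift the timing of deaths. Its estimated slope effect becomes

Δb = general effect + cohort deviation + sampling error.

The reported standard error covers only the last term. More animals shrink that term but leave the deviation intact, so one cohort cannot isolate the general effect at any P value. It supports survival curves, a Cox hazard ratio and a descriptive split.

Classification therefore needs independent cohorts, fitted separately. Their sampling variances add, giving z = (Δb₁ − Δb₂)/√(SE₁² + SE₂²) as a test of disagreement, and likewise for Δlog(a). Classify only when direction and size recur. The typical cohort deviation is poorly known, so your own replicates must reveal it.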